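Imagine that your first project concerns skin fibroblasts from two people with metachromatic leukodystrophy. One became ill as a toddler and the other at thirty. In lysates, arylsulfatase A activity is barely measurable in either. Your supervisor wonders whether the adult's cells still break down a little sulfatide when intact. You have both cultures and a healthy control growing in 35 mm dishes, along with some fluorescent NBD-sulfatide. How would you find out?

Sulfatide carries a negative charge, and its fluorescent breakdown products mostly leave the cell. The first fact tells you how to load it, and the second tells you where to look.

What else is anionic and hard to get into cells? DNA is, so we borrow its cationic carrier. For one subconfluent dish, dissolve 5 nanomoles of dried NBD-sulfatide in 1.5 microliters of methanol, mix in 1.5 microliters of FuGENE HD, and add this to medium lacking phenol red. The complexes probably stick to the cell surface by charge. Transfection reagents are not interchangeable here, so use that one.

You can get three to four times more lipid in than with albumin, the traditional carrier, which matters when hardly any is cleaved. Fibroblasts do load this way, but their gain is unmeasured. Run a pilot beside albumin, varying complexing time, serum and reagent ratio, and judge it by survival and label per milligram of protein.

Give the cells six hours at 37 degrees. Look for glowing vesicles around the nucleus, since an extract cannot distinguish swallowed lipid from lipid stuck outside. Don't assume it all stays in lysosomes, because some can reach the Golgi. Wash, and chase for eighteen hours in fresh medium.

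Now, your habit will be to aspirate that medium. Do so and you discard most of your signal! Put it through a conditioned C18 column, wash with 4 millimolar hydrochloric acid, elute with one-to-one chloroform/methanol, and dry. Redissolve it and run a thin-layer plate in chloroform/methanol/acetic acid, 190 to 9 to 1, alongside NBD-labeled sulfatide, galactosylceramide and fatty acid. Excite near 473 nanometers and read near 537, and you can see about ten femtomoles per band.

Your healthy control should release products. In the patients' lanes, look for galactosylceramide, because free fatty acid by itself does not establish residual arsylulfatase A.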